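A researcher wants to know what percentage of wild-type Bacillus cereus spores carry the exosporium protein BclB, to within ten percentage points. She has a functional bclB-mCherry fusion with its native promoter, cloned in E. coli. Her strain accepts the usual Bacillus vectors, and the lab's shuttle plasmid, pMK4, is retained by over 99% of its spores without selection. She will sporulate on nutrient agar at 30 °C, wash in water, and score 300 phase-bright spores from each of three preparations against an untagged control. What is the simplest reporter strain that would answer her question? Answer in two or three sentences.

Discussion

The quantity sought is the fraction of wild-type spores carrying BclB, so the reporter must preserve any natural division between positive and negative spores. Counting is adequate, since 300 spores give a 95% margin of about six percentage points at worst, and three preparations will reveal batch variation.

The easiest construction is the fusion on pMK4. Plasmid loss during growth and sporulation could create false negatives, but retention above 99% makes that negligible. The fluorophore also needs time and oxygen to mature, and must survive until scoring. Sporulation on an agar surface at 30 °C provides good conditions for maturation, mCherry is stable, and water washing is gentle on the exosporium. The untagged control accounts for autofluorescence.

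Copy number is harder to dismiss. The promoter is native, but pMK4 supplies many copies of it, and the fusion accumulates in each mother cell throughout the hours of exosporium assembly. A cell that would normally deposit little or no BclB might then make enough to decorate its spore, turning a mixed population into an almost uniformly positive one. Extra promoters could also titrate regulators, while untagged BclB from the chromosome would compete for incorporation. A functional fusion and a stable plasmid exclude none of these effects. They might prove small, but they could easily exceed ten points, and the plasmid result alone would not reveal the error. Counting more spores would only measure the biased fraction more precisely.

She should therefore use a strain with bclB-mCherry as the sole expressed copy at the native chromosomal locus, under its own promoter, made by allelic exchange with a temperature-sensitive vector. Multicopy pMK4 carries a real risk of changing the very percentage she wants, whereas this strain is very likely to report it within her tolerance. After confirming the replacement and loss of the delivery vector by PCR, she can score the spores against the untagged control as planned.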